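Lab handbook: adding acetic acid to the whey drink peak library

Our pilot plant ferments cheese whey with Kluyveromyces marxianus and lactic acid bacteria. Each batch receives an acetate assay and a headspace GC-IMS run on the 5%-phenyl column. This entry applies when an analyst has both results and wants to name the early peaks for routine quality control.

1. Inject acetic acid, ethyl acetate and diacetyl separately. The latter two can jointly mimic three acid peaks, but labs differ, so check our instrument.
2. Run low-yeast fermented whey with equal or higher assayed acid. This is the deciding test, because dairy containing 700 mg/L may give no acid signal.
3. If the peaks vanish, use the assay for acid and provisionally name only peaks matching the aroma standards, since acid is now an unlikely source.
4. If diacetyl overlaps the acid, try a roughly 120 °C drift tube or a polar column to separate them.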